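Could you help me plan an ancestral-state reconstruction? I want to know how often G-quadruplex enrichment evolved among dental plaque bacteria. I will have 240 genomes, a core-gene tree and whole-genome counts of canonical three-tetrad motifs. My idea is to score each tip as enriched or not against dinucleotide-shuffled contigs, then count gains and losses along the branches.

A quick reconstruction could map gains of an excess that local composition already accounts for. Expect about four-fifths of your enriched oral genomes to lose that label when composition is preserved locally.

Score every tip twice, shuffling dinucleotides across whole contigs and within 1-kb windows, and scanning identically. Flag recurring motif sequences wherever either comparison shows an excess. Whether diffuse G-rich background or repeats and clusters explain the difference is unsettled, so don't relabel lost calls as chance. Reconstruct both sets of states and present the trees together.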